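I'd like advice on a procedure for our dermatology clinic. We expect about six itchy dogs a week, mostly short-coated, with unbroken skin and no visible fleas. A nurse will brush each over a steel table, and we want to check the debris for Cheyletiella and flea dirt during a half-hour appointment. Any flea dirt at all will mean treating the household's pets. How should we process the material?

Start from the fact that your decision could turn on a single speck in a heap of other material. A search by shape and colour tends to fail at that level, probably because a lone fragment is easy to pass over, whereas a test that spreads its colour gives the eye a larger target.

Since you need a slide for mites, it would be natural to put everything in oil. But in dogs, microscopy finds flea dirt less often than wet paper does, mainly in lightly contaminated samples, so some households would wrongly go untreated.

Remove the hair and halve the debris while it is dry. Scatter one half on white blotting paper, add three drops of water and let it dry for ten minutes. Meanwhile, mount the rest in liquid paraffin and scan the whole coverslip at ×40 for mites and dark red particles. Then tap the debris off the paper and look for reddish halos. Treat if either half shows even one halo or characteristic particle.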